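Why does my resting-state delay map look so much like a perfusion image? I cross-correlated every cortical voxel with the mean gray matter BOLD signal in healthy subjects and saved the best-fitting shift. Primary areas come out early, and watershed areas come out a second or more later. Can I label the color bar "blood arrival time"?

Best answer: Label it "BOLD lag." Your late areas most likely have slower hemodynamic responses, with arrival contributing less. The two probably covary, which would explain the resemblance, and lag alone cannot separate them. Even a trigger reaching everywhere at once can yield such a map. Individual networks show similar ordering, so global signal removal won't erase it. Not every lab agrees, so try it yourself: stimulate visual cortex all at once, compute shifts relative to the activated area's average, and correlate them voxelwise with your resting values. A good match shows that travel is unnecessary.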